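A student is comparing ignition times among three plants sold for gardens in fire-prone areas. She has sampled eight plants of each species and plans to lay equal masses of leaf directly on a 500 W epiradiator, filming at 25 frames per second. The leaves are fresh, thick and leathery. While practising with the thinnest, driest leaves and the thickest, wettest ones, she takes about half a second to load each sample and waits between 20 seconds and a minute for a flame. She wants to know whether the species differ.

Keep the samples directly on the disc, and time them all under the same conditions.

**1. Why is direct contact suitable for these leaves?**

Contact becomes a problem when fine fuels, such as grass blades, heat so fast that they ignite during placement. Their delays shrink towards zero, and they need gentler heating on a raised mesh. Her thick, fresh leaves take at least 20 seconds, which is about forty times her loading time and spans 500 frames. Her slowest material also flames. She therefore has a measurable delay at both extremes, and reducing the heat could leave some samples merely smouldering.

**2. How should she carry out the measurements?**

She should keep the leaves sealed and test them within 48 hours of collection. From each plant, she weighs a separate portion, dries it at 70 °C for at least 48 hours until its mass is steady, and calculates moisture as (fresh mass − dry mass)/dry mass. She lets the disc reach a stable temperature and keeps airflow, sample mass and piece size constant. Taking plants in random order, she starts the camera, places the sample on the disc and films until it flames. She clears the residue and lets the temperature recover between runs. Each delay in seconds is the number of frames from placement to first flame divided by 25. Any sample that never flames is recorded as a failure to ignite.

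**3. How should she analyse and interpret the times?**

She should plot them, confirm that they remain well above loading time, and compare species by analysis of variance if its assumptions are reasonable, using plants as replicates. Variation in her practice runs can indicate whether eight plants are enough. An overall difference would not establish a strict ranking, and it might largely reflect moisture at collection. Claims about how entire garden plants burn would require whole-plant tests.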